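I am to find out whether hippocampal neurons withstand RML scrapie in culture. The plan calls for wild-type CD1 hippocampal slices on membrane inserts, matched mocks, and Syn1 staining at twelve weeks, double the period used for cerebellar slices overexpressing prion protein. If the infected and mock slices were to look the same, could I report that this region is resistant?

I would be scoring unfamiliar tissue once, by a clock set on something unusually quick. That makes a latecomer indistinguishable from a non-responder. Diagnostic labs face this with Campylobacter, where slow sulfide producers leave a test strip white at three days, get classed as non-producers, and blacken it by five.

My unchanged Syn1 could be that premature reading, and "resistant" would then overstate the tissue's hardiness. This is only a suspicion for hippocampus. But wild-type CD1 cerebellar slices roughly track the live mouse, with prions levelling off near day 77 and neuronal and synaptic loss appearing only from about day 140. They survive to day 168, and protection is compared in that last month.

I can't transfer those dates. I'll look up when RML-infected CD1 mice lose hippocampal synapses, check that my cultures last that long, and pilot harvests every 28 days through and beyond that point. Alongside, I'll run cerebellar slices, which should fall below their mocks on days 140–168.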